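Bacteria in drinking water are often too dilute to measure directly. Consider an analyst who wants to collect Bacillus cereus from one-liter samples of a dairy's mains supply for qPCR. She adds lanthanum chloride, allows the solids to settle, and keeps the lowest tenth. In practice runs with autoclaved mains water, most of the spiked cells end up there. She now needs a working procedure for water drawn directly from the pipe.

Most analysts would reuse the practice recipe, perhaps correcting the pH. However, lanthanum alone may give no enrichment in non-autoclaved tap water, and adjustment between pH 7 and 9 does not help. Insufficient alkalinity is the suspected cause. Dissolve sodium bicarbonate to 20 mM (1.68 g per liter) before adding LaCl₃ to 0.2 mM, then mix for 20 minutes and settle for 60. Capture generally improves greatly, by an amount that varies with species. Because the evidence is limited, spike the fresh supply and confirm that the lowest tenth holds well over a tenth of the target.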